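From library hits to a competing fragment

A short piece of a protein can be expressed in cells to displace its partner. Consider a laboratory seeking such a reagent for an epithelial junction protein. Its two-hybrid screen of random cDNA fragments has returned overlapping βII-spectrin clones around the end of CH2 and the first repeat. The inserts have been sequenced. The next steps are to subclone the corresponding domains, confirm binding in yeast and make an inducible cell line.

Read the clone endpoints before rounding them out to whole domains. Completing CH2 restores its first helix, which can suppress binding even in the absence of CH1. The tidier fragment may then be a poor competitor, and unchanged cells would say little about the interaction.

First find the shared region, from the largest start coordinate to the smallest end coordinate. It may be insufficient alone, so retain flanking sequence. Next inspect the earliest starts. If many positives approach a position but none extends upstream of it, an inhibitor may lie beyond. Library bias can produce the same pattern, so test it directly.

In mouse numbering, build 185–411, which starts after the helix, and 169–411, which includes it. Add 231–349 as a smaller candidate if it covers the shared region. Verify expression and rank the preys on 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. Use bait point mutants and equivalently cut paralogues to detect stickiness.

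Take the strongest specific fragment forward. Binding in yeast does not establish displacement in epithelial cells, which needs its own assay.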